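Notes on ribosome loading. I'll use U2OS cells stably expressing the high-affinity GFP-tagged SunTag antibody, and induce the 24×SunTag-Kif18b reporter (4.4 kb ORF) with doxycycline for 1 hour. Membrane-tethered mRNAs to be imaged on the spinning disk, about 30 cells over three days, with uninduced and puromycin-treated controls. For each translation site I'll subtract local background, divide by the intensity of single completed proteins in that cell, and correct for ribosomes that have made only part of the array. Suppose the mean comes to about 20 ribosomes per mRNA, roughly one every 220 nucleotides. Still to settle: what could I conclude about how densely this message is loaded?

Your estimate depends on nascent epitopes being labelled about as fully as those on completed proteins, so I'd first compare antibody binding with elongation. At roughly 3–5 codons per second, your 1,470 codons take five to eight minutes. Assuming a few hundred nanomolar free antibody and an on-rate near a million per molar per second, binding takes a few seconds. Even a ten-second lag leaves only the newest one or two epitopes bare on chains still making the array, costing a few percent of the signal. A twofold undercount would need a lag of two to three minutes, which is unlikely for this antibody. Its GFP has also matured beforehand, so that adds no delay.

The antibody could instead run out. As a rough budget, 300 nM in 2 pL is 360,000 molecules, enough for 15,000 arrays. Twenty ribosomes per message implies about three proteins per minute, so 30 mRNAs active for an average of half an hour would make 2,700 proteins and use about a fifth of the pool. Your short induction leaves reasonable room, and calibrating within each cell partly offsets incomplete occupancy. Depletion should matter mainly in unusually high expressers, where the diffuse GFP background would fade.

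The partial-array correction is also modest. The array occupies roughly the first 40% of the ORF, so an evenly distributed ribosome carries about 80% of a full signal. Moderately uneven spacing would shift the count by perhaps 10–20%.

You could reasonably conclude that translating copies of this reporter carry about 20 ribosomes, averaging one per 220 nucleotides. With a footprint near 30 nucleotides, that covers about 14% of the ORF, or a seventh of maximal packing. It is a substantial polysome with plenty of free space, consistent with initiation limiting the loading, although the mean doesn't exclude local queues or differences between mRNAs.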